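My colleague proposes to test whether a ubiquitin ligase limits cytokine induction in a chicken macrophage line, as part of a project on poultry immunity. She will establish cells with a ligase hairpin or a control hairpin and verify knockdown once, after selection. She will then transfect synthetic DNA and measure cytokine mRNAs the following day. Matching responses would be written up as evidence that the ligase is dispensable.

My one request is to verify depletion in the stimulated cells. A day of transfected poly(dA:dT) partly or wholly reverses FGFR1 mRNA knockdown in tamoxifen-resistant human T47D and MCF7 cells, leaving control levels untouched. That hasn't been established for this ligase or for chicken cells, but it makes a check the right starting point.

She should add ligase primers to the cytokine qPCR, covering both hairpins with mock and DNA treatment. If knockdown keeps its depth, her interpretation can proceed. If DNA treatment erodes it, she should write up matching responses as inconclusive.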